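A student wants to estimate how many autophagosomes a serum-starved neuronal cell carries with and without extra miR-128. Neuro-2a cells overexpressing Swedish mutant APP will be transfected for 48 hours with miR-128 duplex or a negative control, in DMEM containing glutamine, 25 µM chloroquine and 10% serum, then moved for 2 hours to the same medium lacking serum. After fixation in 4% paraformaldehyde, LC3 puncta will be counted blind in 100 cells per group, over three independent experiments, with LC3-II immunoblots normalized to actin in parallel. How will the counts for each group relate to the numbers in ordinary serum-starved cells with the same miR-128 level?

The detail to follow from the cell's side is the chloroquine, which is present from transfection onwards. Within minutes, this weak base begins collecting in lysosomes and raising their pH. Over the following hours, lysosomes swell, degradation slows and fusion with autophagosomes is impaired. The cell keeps making autophagosomes but clears them poorly, and this continues for about two days. When serum is finally removed, the chloroquine remains, so two hours of starvation add to a large existing backlog.

Could that backlog be small enough to ignore? Clearance would have to remain nearly normal, yet 25 µM is a concentration routinely used to block it. Autophagosomes normally turn over in roughly tens of minutes, so even a partial block lasting 50 hours should raise their numbers substantially. Chloroquine can also drive LC3 onto single-membrane endolysosomes, so some puncta will not be autophagosomes at all. The LC3-II blot will rise for the same reasons and cannot independently validate the counts.

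Nor can you assume that the inflation cancels between groups. An ordinary count reflects both formation and removal, whereas these counts mostly reflect accumulated formation, largely in the presence of serum. Any effect of miR-128 on clearance will be masked, while crowded puncta and prolonged lysosomal stress may compress or distort a difference in formation.

Expect both groups to show considerably more puncta than ordinary serum-starved cells with the same miR-128 level, plausibly severalfold as a rough estimate, with no dependable correction factor. The student should omit chloroquine from both the transfection and starvation media for the counts they want. To assess flux as well, they can add chloroquine or bafilomycin A1 to parallel wells for only the final two hours and compare LC3-II with and without the inhibitor in each group.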